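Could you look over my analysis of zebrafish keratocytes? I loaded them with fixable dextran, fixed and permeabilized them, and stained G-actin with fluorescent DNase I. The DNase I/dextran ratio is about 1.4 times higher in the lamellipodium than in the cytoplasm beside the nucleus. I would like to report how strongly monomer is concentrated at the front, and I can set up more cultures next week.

Use those cultures to measure the staining that remains once monomer is washed out. DNase I also binds filament pointed ends and mitochondria, and dextran corrects for neither.

Split each culture into sister groups of about a dozen cells. Process one as before. Extract the other alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, matched to your medium's osmolarity. Wash once and fix. Stain both with 5 µg/mL DNase I, image identically, subtract background, and exclude nuclei, where the probe binds DNA.

For each region, calculate f = mean extracted signal / mean fixed-first signal. Leave dextran out, since extraction removes it. Report both fractions beside your 1.4.

If f is higher in the cell body, you are probably underestimating enrichment. If it is higher in the lamellipodium, the enrichment could be an artifact. Limited evidence from growth cones favors the first pattern, but keratocytes may differ.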